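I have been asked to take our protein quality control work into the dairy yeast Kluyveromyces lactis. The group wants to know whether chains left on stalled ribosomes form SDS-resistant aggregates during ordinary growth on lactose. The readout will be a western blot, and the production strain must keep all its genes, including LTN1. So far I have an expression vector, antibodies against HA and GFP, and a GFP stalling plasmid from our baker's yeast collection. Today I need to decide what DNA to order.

Ltn1 will ubiquitylate an ordinary stalled chain and send it for degradation. Removing the lysines should let Rqc2 add its aggregation-promoting alanine-threonine (CAT) tails, but that does not guarantee visible aggregates. In baker's yeast, lysine-free GFP accumulates poorly, and when stalled at rare arginine codons it gains tails without showing aggregates in plain extracts. My main decision is therefore the carrier, which must stay abundant without lysines.

1. I will order an HA-tagged Protein A ZZ domain with every lysine changed to arginine. I will use the host's preferred codons to avoid extra stalls, and keep the tag and junctions lysine-free.
2. A self-cleaving hammerhead ribozyme and in-frame GFP will follow, with no intervening stop. Ribosomes will stall at the cut end, where there is no poly(A) tail to encode lysines.
3. I need four versions, with and without lysines, each with and without a stop before the ribozyme.
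4. I will compare the two stop controls first. A much weaker lysine-free band would warn me that the carrier is unsuitable in this host.
5. I will clear lysates at about 1,000 g for five minutes, since aggregates pellet at 16,000 g. Then I will boil in SDS and blot the entire gel, stack included.
6. I will score the tailed smear just above monomer size separately from the much slower aggregate smear. A discrete full-length fusion comes from uncleaved mRNA. The stalled chain with lysines should be mostly gone.
7. I will check that deleting RQC2 in a spare laboratory copy removes both smears.

If I get only tails, I can try proteasome inhibition plus immunoprecipitation, although that disturbs proteostasis. The evidence for this design is qualitative and does not separate carrier from stall trigger. I will keep them together and treat K. lactis as a pilot, confirming aggregates in untreated cells before comparing any conditions.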